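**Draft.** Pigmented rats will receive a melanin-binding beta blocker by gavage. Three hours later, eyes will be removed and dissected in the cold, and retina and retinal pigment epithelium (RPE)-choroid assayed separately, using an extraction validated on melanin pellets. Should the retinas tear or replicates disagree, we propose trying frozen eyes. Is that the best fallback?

**Comments.** Incomplete release from melanin is the usual concern, but your extraction is already validated for it.

Both of your options avoid chemical treatment, presumably to protect the analyte. Yet what kills a specimen frequently spares the part being detected. Bacteria in ethanol-preserved milk, for example, can unaccountably keep enough DNA for sequencing through a digestion that removes the host's.

Your drug may similarly withstand formalin. Frozen eyes, like fresh ones, leave pigment on the retina, so you would still overstate delivery. Brief fixation gives a cleaner split with little apparent loss in pigmented eyes, though evidence is limited and albino cornea and posterior tissue can read as low as half their fresh values. Use this fallback:

1. Withdraw about 10 µL of aqueous and 6 µL of vitreous before enucleating.
2. Fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature.
3. In the first animals, leave one eye fresh and compare pooled retina, RPE-choroid and sclera between sides.
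4. If they agree, quarter subsequent fixed eyecups, lift off the retina, and verify separation histologically.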